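In rat spleen, most B cells of the marginal zone carry CD4. Antibody panels borrowed from mice assume that B cells lack this protein, so they count these cells as T cells and overstate the total.

In cold-exposed mice, the macrophage marker F4/80 also labels dendritic cells in brown fat. These probably contribute most of the division attributed to macrophages. Each label, moved to a new setting, admits an extra population.

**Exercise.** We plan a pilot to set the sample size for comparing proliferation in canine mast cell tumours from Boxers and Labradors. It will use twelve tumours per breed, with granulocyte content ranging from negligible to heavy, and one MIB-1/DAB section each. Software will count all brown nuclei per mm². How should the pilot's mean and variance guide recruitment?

**Solution.** First ask what they describe. Brown colour is the shared label, and granulocytes are the extra population. They can raise the mean and make the variance partly a measure of inflammation. More dogs would not correct a false breed difference caused by unequal infiltration.

Unlike the two surface markers, the granulocyte signal is nonspecific and usually weak, so intensity can help. Grade the pilot's nuclei, initially calling values below 70 strong on a scale from 0 (darkest) to 255. Adjust this on inflamed slides to exclude granulocytes. Calculate sample size from strong nuclei per mm², which appears less biased but is not proven tumour-specific. Recruit enough dogs to repeat the analysis without tumours whose inflammatory cells exceed 10% of tumour cells.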